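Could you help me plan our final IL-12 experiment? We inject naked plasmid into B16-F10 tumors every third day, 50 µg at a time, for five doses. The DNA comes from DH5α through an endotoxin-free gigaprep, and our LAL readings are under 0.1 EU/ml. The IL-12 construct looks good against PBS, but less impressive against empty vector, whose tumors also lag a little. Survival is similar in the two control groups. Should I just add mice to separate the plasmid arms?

Before adding mice, clean both plasmids with Triton X-114. Your LAL result does not exclude other bacterial immunostimulants, and these are a likely reason for the lag. It is tempting to blame CpG, but this kind of activity can mostly disappear with an extraction that leaves the sequence alone. A larger experiment would only measure the same mixture of effects more precisely.

Here is the plan, with endotoxin-free reagents throughout.

1. Start the detergent several days ahead. Combine it with ten volumes of TE (pH 8.0), leave it at 4°C for six hours and move it to 37°C overnight. Save the lower layer and discard the cloudy interface. Do this three times, then refrigerate it.
2. Adjust each plasmid to 0.8 mg/ml in TE, then add sodium acetate (pH 5.2) to 0.3 M.
3. Add 0.03 volumes of detergent and vortex. Allow 15 minutes on ice and ten at 37°C.
4. Centrifuge at 400 × g for two minutes. Use a room-temperature rotor, or the layers will merge.
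5. Take the top layer into a clean tube and repeat the extraction twice more.
6. Add 0.7 volumes of room-temperature isopropanol, spin down the DNA and rinse with cold 70% ethanol. Give it one to two days in TE at 4°C before diluting in PBS.

This advice rests on small experiments from one laboratory, so run a pilot with PBS, your present empty vector and an extracted portion of that batch. Match the dose and supercoiled fraction. Judge by growth curves, since survival may not shift and LAL may be negative throughout. If the lag goes away, contamination is implicated. If it stays, look into sensing of the DNA.

Then size your final experiment around extracted IL-12 plasmid versus extracted empty vector, since even clean DNA may stimulate a little.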